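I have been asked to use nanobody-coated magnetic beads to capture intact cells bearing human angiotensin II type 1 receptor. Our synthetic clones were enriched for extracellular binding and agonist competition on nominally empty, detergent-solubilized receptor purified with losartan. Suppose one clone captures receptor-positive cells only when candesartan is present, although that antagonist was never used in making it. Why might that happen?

Clones selected like ours can require an antagonist they never encountered. In solved structures of drug-dependent clones, the nanobody contacts both drug and receptor, with receptor contacts alone too weak for staining. That may explain mine, though why such clones survive selection is unknown. Failed drug-free capture therefore cannot condemn my other clones. I will test each with no ligand, losartan itself, candesartan, another antagonist and agonist, preloading at 10 µM and keeping 5 µM throughout. I will keep any that capture specifically against ligand-matched, receptor-negative cells.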